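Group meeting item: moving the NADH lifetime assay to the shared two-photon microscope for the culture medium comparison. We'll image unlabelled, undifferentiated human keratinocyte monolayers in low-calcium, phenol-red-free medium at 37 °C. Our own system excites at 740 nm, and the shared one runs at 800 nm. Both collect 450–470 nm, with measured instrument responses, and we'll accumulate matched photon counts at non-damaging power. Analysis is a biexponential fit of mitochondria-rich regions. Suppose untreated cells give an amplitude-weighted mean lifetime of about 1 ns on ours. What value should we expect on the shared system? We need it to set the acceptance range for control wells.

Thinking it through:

A single fluorophore's lifetime should hardly depend on excitation wavelength, so my starting guess is 1 ns again. Measured instrument responses and matched counts remove most fitting differences, and damage is excluded. But that guess requires both microscopes to excite the same molecules.

Two-photon excitation of NADH falls steeply between 740 and 800 nm. Accumulating longer restores the photon count, but anything that remains excitable at 800 nm will supply a larger share of it. Flavins come to mind first, yet they emit mainly above 500 nm, so the 450 to 470 nm filter should largely reject them. Second harmonic light at 400 nm also misses the filter.

These are keratinocytes, though, and even undifferentiated ones in low calcium are rich in keratins 5 and 14. Keratin autofluorescence has broad excitation and emits in this blue window. The filaments surround the nucleus and run among the mitochondria, so choosing mitochondria-rich regions will not exclude them. I therefore expect keratin to contribute substantially once NADH is weakly excited. Its decay is on the nanosecond scale, much slower than the roughly 0.4 ns of free NADH that holds the amplitude-weighted mean down. A biexponential fit could absorb it and look as though more NADH were bound.

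I expect controls to read longer on the shared system, with about 1.5 ns as a rough guess. I am fairly confident of the direction but much less so of the size, so I would not set limits from either that guess or the original 1 ns. I would derive the range from untreated wells at 800 nm, and use it only if a rotenone control clearly shortens the lifetime there, showing that the signal still reports NADH.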